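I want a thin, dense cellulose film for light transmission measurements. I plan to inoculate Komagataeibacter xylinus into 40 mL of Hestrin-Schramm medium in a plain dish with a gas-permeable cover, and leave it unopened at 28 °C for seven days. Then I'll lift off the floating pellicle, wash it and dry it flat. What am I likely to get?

Oxygen shortage is the obvious worry in a covered dish, but your cover lets air through.

An unsupported layer growing at a surface can have another problem: if incoming liquid buries it, a separate layer develops on top. In fed cellulose cultures, even 1 mm daily can cause this, which is why thick slabs are started in mesh with roughly 1 mm openings, fixed at the liquid level.

That sequence depends on adding medium, and your dish stays closed until harvest. Expect a single thin pellicle, slowing in growth at about a week, which dries denser than the fed kind. Ordinary static culture is the right method for your film, so use the plain dish and harvest on day seven.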